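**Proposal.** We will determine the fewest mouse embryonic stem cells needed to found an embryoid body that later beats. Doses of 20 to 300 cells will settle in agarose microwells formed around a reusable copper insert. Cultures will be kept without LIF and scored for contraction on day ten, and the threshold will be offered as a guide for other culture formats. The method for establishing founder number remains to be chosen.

**Review.** The threshold is meant to describe the cells themselves, but the dose reaches the aggregate by way of an apparatus. Wherever a collecting surface has cracks or shelves, it can withhold part of a dose without binding any of it. A threshold based on input then includes the apparatus's share.

Here that share would be stem cells perched on the well sides. If 60 founders suffice but 40 of every 100 never arrive, the authors would announce a requirement of 100. The bodies would look compact and give no warning.

Removing a solid insert, even a polished or coated one, can damage agarose enough to strand 10–50% of cells, and most do not come down within three days. That estimate is provisional and must not serve as a correction factor. It does mean that each dose only sets an upper limit on founders.

I recommend counting about ten test dispenses per dose, with the suspension stirred. At a stated starting time, image labeled cells over the full depth of several spare wells per dose and casting batch. Define founders as cells delivered less cells outside the aggregate, and verify this with early nuclear counts. Express the threshold in measured founders, with the standard deviation and number of wells, and list the seeded dose beside it.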